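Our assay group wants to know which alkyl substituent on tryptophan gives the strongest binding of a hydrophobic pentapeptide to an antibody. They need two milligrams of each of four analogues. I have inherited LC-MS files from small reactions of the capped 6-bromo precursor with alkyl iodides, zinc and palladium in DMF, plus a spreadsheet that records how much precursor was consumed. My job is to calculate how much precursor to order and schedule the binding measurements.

I cannot base an order on consumption, because it includes peptide that merely lost its bromine. I will reintegrate the 220 nm traces for product, precursor and the species 78 Da lighter than the bromine-79 precursor.

If product is scarce and debromination heavy, I will check whether the peptide actually dissolves in DMF. Hydrophobic peptides often do not, and scaling up that Negishi reaction would mostly waste precursor. The remedy is to include DMSO while leaving DMF as the main solvent, since neat DMSO tends to be less productive than the blend.

I will confirm dissolution in dry 3:2 DMF/DMSO, degas, and repeat each coupling under argon with activated zinc (4.4 equivalents), Pd(amphos)2Cl2 (10 mol%) and iodide (four equivalents), stirring vigorously for 24–48 hours at 40 °C. The blend is not widely validated, so one analogue will also get a 3:1 trial.

The moles of precursor to order equal the moles of analogue required divided by my own fractional isolated yield. Binding measurements can follow HPLC purification and an NMR purity check.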